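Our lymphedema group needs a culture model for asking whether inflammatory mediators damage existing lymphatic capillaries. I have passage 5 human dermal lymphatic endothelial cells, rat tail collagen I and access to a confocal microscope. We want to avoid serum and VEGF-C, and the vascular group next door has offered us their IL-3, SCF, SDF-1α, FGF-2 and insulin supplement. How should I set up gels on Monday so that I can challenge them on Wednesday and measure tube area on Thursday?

The natural first attempt is your neighbors' medium alone, but lymphatic cells mostly respond with cords that appear to fall apart. To get branching, open tubes, include four regression-opposing drugs from Monday's first feed: forskolin, SB239063 and tubacin at 10 µM each, and IBMX at 100 µM.

Cast 2 million cells/mL in 2.5 mg/mL collagen. After 30 minutes, add the drugs in Medium 199 with insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and IL-3, SCF and SDF-1α (40 ng/mL each). Keep some gels drug-free, since the recipe rests mainly on one laboratory's images.

On Wednesday, replenish everything and add your mediators. Combine TNFα and IFNγ, each at 10 ng/mL, with 1 µg/mL thrombin as a positive control that overcomes the drugs. On Thursday, fix at 72 hours, confirm lumens by CD31 confocal imaging, and score preselected fields.

The drugs may conceal damage. If a mediator seems harmless, repeat with the drugs withdrawn on Wednesday, comparing challenged and unchallenged gels. Stability past Thursday is not established.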